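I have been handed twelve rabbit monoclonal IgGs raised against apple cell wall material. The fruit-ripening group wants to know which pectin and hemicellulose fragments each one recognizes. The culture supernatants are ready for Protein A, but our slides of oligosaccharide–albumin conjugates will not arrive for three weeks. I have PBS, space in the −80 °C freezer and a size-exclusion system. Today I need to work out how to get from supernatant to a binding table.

My first instinct is to freeze everything in PBS and check for aggregates afterward. That would leave me exposed, because freeze-damaged IgG can gain binding to a few spots while its size-exclusion trace looks normal. I could easily write that up as a specificity. The decision that matters most is what goes into the tubes before they freeze.

First, I will neutralize the Protein A eluates immediately, since even minutes in strong elution acid can cause similar trouble. I will follow with preparative size exclusion where the yield allows.

Next, I will measure concentrations and keep a little of each antibody unfrozen, to profile as soon as the slides arrive.

Then I will add a stabilizer. One volume of 1 M trehalose to four of antibody gives 0.2 M, but some clones may recognize glucose-rich xyloglucan, and I cannot rule out competition. Our binding buffer already contains bovine serum albumin (BSA), so I will add one volume of 10% BSA to nine of antibody, giving 1%, and multiply concentrations by 0.9. Absorbance readings and chromatography must be finished beforehand.

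I will quickly freeze 20 µL portions, store them at −80 °C and thaw each once in water. Adding BSA after thawing cannot be counted on to repair anything.

The slides must serve as my quality check. A rabbit IgG against a known protein will go through identical handling. I will also compare unfrozen portions of that control with portions repeatedly frozen in plain PBS, and mark the spots that gain signal.

I will distrust binding that appears in the control, depends on one linker or merely follows charge, which is a real concern with pectins. Agreement among related structures counts in a hit's favor. Clones binding only marked spots will be set aside, and important ones remade. Hits will need independent confirmation.

The evidence behind this covers few antibodies and short freezes, so my unfrozen references will show whether it holds here.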